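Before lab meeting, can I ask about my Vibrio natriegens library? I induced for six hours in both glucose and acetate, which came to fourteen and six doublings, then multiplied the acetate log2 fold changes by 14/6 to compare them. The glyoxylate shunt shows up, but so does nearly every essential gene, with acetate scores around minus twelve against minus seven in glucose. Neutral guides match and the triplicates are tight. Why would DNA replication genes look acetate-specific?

The 14/6 scaling is almost certainly doing it. Your acetate minus twelve was about minus five before scaling, a smaller drop than in glucose. Multiplying assumes steady depletion, but essential guides can bottom out, through low counts or cells escaping knockdown. Glucose probably plateaued near minus seven, while you extrapolated acetate past it. Neutral guides match because scaling zero changes nothing, and triplicates share the bias.

For lab meeting, plot unscaled acetate against glucose, fit a curve, and highlight genes falling well below it. The glyoxylate shunt should stand out, while replication genes should follow the trend. Mark guides at the count floor as unresolved.

For statistics, estimate each strain's doublings as culture doublings plus unscaled log2 fold change, align all induced samples with limma's cyclic loess, and convert back to counts. Test the medium-by-induction interaction in DESeq2, without rescaling if the corrected slope is near one. This can erase real global differences, so confirm hits with individual growth curves. Next time, harvest both at matched doublings, around six and ten.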